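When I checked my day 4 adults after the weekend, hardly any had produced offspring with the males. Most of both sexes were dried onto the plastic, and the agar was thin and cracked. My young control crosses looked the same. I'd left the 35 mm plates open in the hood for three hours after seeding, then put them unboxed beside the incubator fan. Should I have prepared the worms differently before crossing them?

No, your plates dried out. Three hours open in a hood takes a lot of water from a 35 mm plate, and the fan kept drying them all weekend. The cracked agar and identical failure of the young controls mean this run tells you nothing about day 4 fertility.

Start again with fresh plates holding about 4 to 5 mL of NGM. Seed each with 10 to 20 µL of OP50 in the center and let it dry overnight on the bench with the lid on. If you need the hood, close them as soon as the spot has soaked in, usually within 15 to 30 minutes. Incubate them upside down in a loosely lidded box away from the fan, with a damp paper towel if the incubator runs dry.

Use about three young males per hermaphrodite, and keep the lawn well clear of the wall. Males wander, so losing a few on the plastic is normal. Set up early in the week if you can, so you can check after 24 hours and move the mothers to fresh plates. Use a new cohort, since the survivors are now both stressed and older, and include the young controls again.

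While that cohort ages, leave a spare seeded plate in the box for three days. If the agar still shrinks, wrap the plates in Parafilm with a few air holes or use another incubator.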